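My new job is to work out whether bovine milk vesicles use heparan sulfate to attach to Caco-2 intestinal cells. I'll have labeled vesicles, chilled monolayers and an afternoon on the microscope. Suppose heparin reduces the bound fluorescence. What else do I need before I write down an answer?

I need to remove the native sugar, because competition can mislead. Uninfected Hs27 fibroblast vesicles bind heparin and are partly blocked by it, yet attach to Hs27 cells about 2- to 2.5-fold more at 4°C once either surface's heparan sulfate is digested. That isn't established for milk vesicles, and labs get differing results, so I'll check mine. I'll give mock-treated and heparinase-treated monolayers equal doses in the cold, using identical, unsaturated settings with space for a several-fold climb or a drop. That comparison will supply my answer.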